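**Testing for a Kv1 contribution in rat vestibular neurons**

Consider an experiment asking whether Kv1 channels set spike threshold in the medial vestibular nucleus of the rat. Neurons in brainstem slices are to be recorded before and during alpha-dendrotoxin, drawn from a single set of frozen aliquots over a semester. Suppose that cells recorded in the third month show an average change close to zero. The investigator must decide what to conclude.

The usual first response is to record more cells. That improves precision, but if the toxin is weak, it merely sharpens an underestimate.

In mouse cerebellar slice work, frozen dendrotoxin appears to lose strength over weeks despite preparation as recommended. Threshold in deep nuclear neurons normally moves negative by only about 1.5 to 4 mV on average, so a reduced effect is readily overlooked. Those figures belong to the mouse cerebellum and should not be assumed for rat brainstem, but this experiment relies on the same frozen reagent.

Log the time since dissolution for every recording, and plan to finish within about four weeks, which is a planning convention and not a measured expiry. With fast synaptic transmission blocked, average at least 50 spikes before and during toxin in each cell, restoring the interspike voltage with steady current.

To assess older stock, compare it with fresh toxin on an established response, using several cells each in interleaved slices under identical conditions. Consistently smaller responses indicate weakening. In that event, or if no aliquots remain, repeat the key vestibular recordings with fresh toxin before drawing a conclusion.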